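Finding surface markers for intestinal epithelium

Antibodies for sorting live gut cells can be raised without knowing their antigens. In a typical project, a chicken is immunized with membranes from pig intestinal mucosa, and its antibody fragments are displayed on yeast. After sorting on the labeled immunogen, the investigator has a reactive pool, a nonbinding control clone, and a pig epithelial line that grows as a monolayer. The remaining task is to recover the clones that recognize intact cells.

Mucosal membranes can bring extracellular matrix with them, and antibodies against it may dominate the pool. Monolayers make matrix too, so these clones survive panning and beat the nonbinding control. Remove them from the first round onward, using matrix laid down by the epithelial line itself. Collagen alone presents too few of the antigens.

Culture nearly confluent cells for 4–6 days with a tolerated dose of 500 kDa dextran sulfate. Strip them briefly with 0.5% Triton X-100 and 20 mM ammonium hydroxide, rinse well, and verify that matrix persists. In each round, rock induced yeast over blocked matrix for two hours at 4°C in PBS with 1% BSA. Move the unbound yeast and two washes onto blocked live cells for two hours, wash three times, and regrow only the cell-bound yeast.

Count the fraction of applied yeast retained by each substrate. Continue until the fraction on cells far exceeds both that on matrix and the control's, then confirm individual clones as soluble proteins. The benefit of subtraction alone is not established, but a parallel unsubtracted selection can measure it.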